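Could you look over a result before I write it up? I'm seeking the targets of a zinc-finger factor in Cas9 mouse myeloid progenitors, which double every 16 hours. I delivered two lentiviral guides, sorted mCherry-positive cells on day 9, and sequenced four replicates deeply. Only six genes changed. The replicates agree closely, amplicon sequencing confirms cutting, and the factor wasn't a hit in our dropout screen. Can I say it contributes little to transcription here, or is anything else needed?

Writing "contributes little" now could misdescribe a factor with hundreds of targets. In pools growing this quickly, a response can be clear on days 3–5 and undetectable from roughly day 7. Depth, close replicates and confirmed cutting cannot tell you what happened before day 9. Nor can the dropout screen, which can miss knockouts that expand at first and lose ground afterwards.

I would repeat the transduction as follows.

1. Move the harvest forward. Sort on days 2, 3, 4, 5 and 7, with matched controls throughout, and add day 9 to connect with your data. Reports of fading are inconsistent between groups, so this also tests whether it happens in your hands.
2. Record the mCherry fraction against a parallel Cas9-free culture, and quantify frameshifts or protein at each sort. Your sorted cells are a mixture, and half or more of their alleles may lack a frameshift.
3. Base the target list on the first reproducible time point, ahead of any cell loss. If you can afford just one, make it day 4. For an essential factor I would say day 2.
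4. Add a third guide and collect eight replicates of a few hundred cells, including non-targeting and safe-locus cutting controls. Call genes at FDR below 0.1 and absolute log2 fold change above 0.2. You need that leniency because a null fraction f dilutes an r-fold effect to about 1 − f + fr. At 40% null, tripling appears as 1.8-fold.
5. Plot fold changes guide against guide, day against neighbouring day, and against an independent repeat. Agreement supports a real response, though it does not establish direct regulation.

Should a signature appear and then wane, falling frameshifts would implicate overgrowth by functional cells, and sustained protein loss would implicate compensation.

For now, write: "Few changes were detected on day 9; an earlier response has not been excluded."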